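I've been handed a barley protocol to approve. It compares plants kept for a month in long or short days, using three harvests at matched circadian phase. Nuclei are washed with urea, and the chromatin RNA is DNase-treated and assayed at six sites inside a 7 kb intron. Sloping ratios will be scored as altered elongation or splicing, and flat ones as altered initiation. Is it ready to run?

The scoring assumes that everything in the pellet belongs to one class. If it's a mixture, the overall shape may describe none of its members properly. Catalogues of unstable yeast transcripts have this trouble: a possibly misclassified subset puts a dip in the average DNA packaging profile that confirmed members lack.

My doubtful members are excised lariats, which may withstand the wash. Slowly degraded ones would fill in the 3' end, where nascent RNA is scarce. Faster splicing could then lower every site equally and be scored as initiation. That's improbable in typical long mammalian introns, but it has been inferred at one plant gene, so barley needs checking.

I'll approve it once total RNA from each harvest is tiled too. We must read the control's calibrated total profile before the ratios. A 5'-to-3' decline puts degradation ahead of elongation, in which case a rising total RNA ratio points to slower rather than faster splicing. We'll predict chromatin from total RNA assuming no retention, treating a predicted decline that fails to appear as a warning. Final calls will come from fitting both profiles with a lariat term and retained fraction.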